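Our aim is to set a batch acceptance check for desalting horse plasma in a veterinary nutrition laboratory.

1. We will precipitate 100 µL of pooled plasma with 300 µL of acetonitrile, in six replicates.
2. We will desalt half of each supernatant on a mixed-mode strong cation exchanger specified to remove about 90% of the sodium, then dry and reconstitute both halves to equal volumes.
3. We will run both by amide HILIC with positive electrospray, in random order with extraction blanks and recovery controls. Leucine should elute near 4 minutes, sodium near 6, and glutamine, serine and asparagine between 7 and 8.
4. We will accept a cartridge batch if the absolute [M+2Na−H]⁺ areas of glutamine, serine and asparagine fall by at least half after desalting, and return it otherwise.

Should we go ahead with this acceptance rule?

Horse plasma contains about 140 mM sodium, against a few tenths of a millimolar glutamine or serine and less asparagine. A cartridge that meets its specification leaves the equivalent of 14 mM, so I still have tens to hundreds of sodium ions for each of these molecules. The rule assumes that the adduct signal tracks sodium, and that remaining excess makes me doubt it.

Chromatography could rescue the idea, because only sodium reaching the source alongside the amino acids counts. They elute one to two minutes after it, but a 2 µL injection at the supernatant's concentration carries about 70 nmol of sodium and perhaps 0.1 nmol of each of the more abundant amino acids. Even 1% of the sodium trailing into their window would outnumber them. After desalting, the tail should shrink, but glassware and solvents also supply sodium, so I cannot assume a proportional response.

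I also have to consider what an absolute area measures. It depends on the amount of amino acid, its overall ionization efficiency and the fraction appearing as the disodium ion. Desalting should lower that fraction while relieving suppression. If the fraction falls threefold and ionization improves threefold, the area stays put and I return a good batch. The area could even rise. Those numbers are illustrative, but changes of that size are plausible behind such a large salt peak. Leucine elutes ahead of sodium, so its behaviour would not tell me much about this.

The opposite error is possible too. A cation exchanger can retain amino acids, and losing half of them could pass a batch that removed little sodium. The recovery controls should expose that, although the rule as written ignores them. I am less concerned about drift, contamination or variation between horses, which random order, blanks and split pooled samples already address. Six replicates improve precision but cannot make the area specific to sodium.

I would not go ahead with this rule, and I am fairly confident it could reject working cartridges. I would measure sodium directly in the paired halves by flame photometry or atomic emission, where these concentrations are easy to read, and accept batches that remove close to the specified 90%, provided amino acid recovery also meets the laboratory's limit.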